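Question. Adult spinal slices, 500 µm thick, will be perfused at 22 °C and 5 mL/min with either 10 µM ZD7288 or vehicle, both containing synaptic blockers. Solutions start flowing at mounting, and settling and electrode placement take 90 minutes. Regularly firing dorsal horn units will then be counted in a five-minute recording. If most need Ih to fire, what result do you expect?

Model answer. One might fear confusion with lost synaptic drive, but transmission is blocked in both groups.

A subtler concern is the single brief observation, since sluggish effects pass for missing ones when sampled early. An enzyme injected into mouse brain ventricles, for instance, shows no staining in hippocampal neurons after one day, yet does after two. Similarly, ZD7288 can require 70–90 minutes for near-total block in thick, cool spinal slices, so dependent cells can initially seem resistant.

That mistake requires a short exposure, and there is none here. The drug flows throughout setup, so recording begins after 90 minutes, which covers the time that block of the current is expected to take. The count can proceed as planned, and should show markedly fewer regular units with ZD7288 than with vehicle.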